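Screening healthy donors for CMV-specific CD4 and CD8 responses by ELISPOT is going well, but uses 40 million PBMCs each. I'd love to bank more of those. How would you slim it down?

I'd screen on whole PBMCs first and work out CD4 versus CD8 only in the responders you want to use. If you don't already have CMV serology, run IgG on plasma first and bank the seronegative donors' cells directly.

For the screen, use one overlapping 15-mer pool each for pp65 and IE-1, at 1 to 2 µg/ml per peptide. Triplicates of both pools and a matched DMSO control at 200,000 cells per well, plus one PHA well, take 2 million cells, so set aside 2.5 million. CMV responses are often strong enough for duplicates at 100,000, though you'll lose some weak responders.

If separating subsets is what consumes most of your 40 million, replace that with intracellular cytokine staining. A million cells each for DMSO, pp65, IE-1 and a positive control gives you both subsets for 4 million. If the cells are going into individual peptides, use matrix pools and map only the responders.

If you need to stay with ELISPOT, one anti-CD8 Dynabead separation takes half the cells of two depletions. Plate the unbound fraction for CD4 responses and the bound cells, beads attached, for CD8, reporting spots per starting PBMCs. CD8 cells respond to peptides without added antigen-presenting cells, but bead-bound CD4 cells can respond poorly, so don't reverse it. Titrate peptide for each fraction, as CD4 cells may do better with less. If bound CD8 cells underperform with your pools, compare CD4-depleted, CD8-depleted and mock-depleted PBMCs, starting with about 8 to 10 million in total.

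Any of these subset approaches should free up roughly 30 million cells per donor. Run the smaller version alongside your current one on a few donors, including a weak responder, before switching. Freeze the surplus on collection day at 5 to 10 million per vial, so follow-ups thaw only what they need.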